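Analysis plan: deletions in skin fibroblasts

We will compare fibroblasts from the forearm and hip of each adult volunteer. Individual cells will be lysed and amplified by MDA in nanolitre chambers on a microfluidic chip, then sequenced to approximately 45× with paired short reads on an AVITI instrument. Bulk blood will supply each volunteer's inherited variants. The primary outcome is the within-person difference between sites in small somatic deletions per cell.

A quick tally of candidates perfectly linked to neighbouring SNPs would omit around 30% of genuine phaseable deletions, because mapping and clipping errors make some junction reads resemble reference.

After relabelling reads against each breakpoint consensus, we will therefore accept candidates having at least two supporting reads, at most one contrary read on their own haplotype, and no support on the homologue, at every linked SNP. We will remove those with over 40% inverted pairs, mean internal minor allele fraction above 10%, or positive or uninformative blood data.

Individual calibration will contain the additional artifacts. The ratio T(c), candidates with support c over positions with c phaseable reads, will be modelled as k1 + k2·exp(−k3(c−2)) under nonnegativity constraints. Each cell's threshold will be the lowest count from which the summed exponential term is below 10% of summed T(c). Cells without a successful, decaying fit will be excluded. Sites will be compared using genome-scaled k1.

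Because performance on this chip is unestablished, we will measure recovery of phaseable germline heterozygous deletions at tolerances of zero and one. Kilobase events will remain provisional.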